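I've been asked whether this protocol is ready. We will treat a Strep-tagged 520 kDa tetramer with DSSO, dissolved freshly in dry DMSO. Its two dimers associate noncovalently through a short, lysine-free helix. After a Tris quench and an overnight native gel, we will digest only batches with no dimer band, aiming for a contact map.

Hydrolysed reagent is everyone's first fear, but a fresh, dry stock deals with that. What bothers me is that the test could itself break what it's testing. Any step that separates things tends to undo the feeblest attachments too, making them look absent from the start. I remember that harvesting heart cells with protease probably strips the dish's coating, so productive tissue seems spent. Our helix contact could be the casualty here, and we'd reject intact tetramer.

So it isn't ready. DSSO-treated complexes can dissociate in a native gel while staying assembled in solution, though the evidence is slim and the reason unproven. I'll make a dimer band the trigger for size exclusion, with treated and untreated protein at similar concentrations in physiological buffer. Matching elution means that we digest the peak. Otherwise we keep resolved tetramer fractions, discarding only if too little survives. I'll also note that missing links across a lysine-free helix won't mean that the reaction failed.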